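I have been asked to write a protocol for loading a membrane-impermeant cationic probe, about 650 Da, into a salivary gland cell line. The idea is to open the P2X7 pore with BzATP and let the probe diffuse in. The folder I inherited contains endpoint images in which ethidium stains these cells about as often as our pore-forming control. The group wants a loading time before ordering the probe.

Any loading time I give assumes that these cells open the large pore, and I don't know that yet. Ethidium is small. It could reach most nuclei through a restricted route that would never pass our probe. The endpoints don't even tell me when entry began.

So I need a larger dye first. I'll put TO-PRO-3 and ethidium in parallel wells of our line and the control, each with vehicle, BzATP, or BzATP plus a selective antagonist. I'll film at 37°C and steady pH, taking frames every few seconds for at least 20 minutes. An attached cell counts once it exceeds that dye's vehicle mean plus three standard deviations. Then I'll compare positive fractions and onset times.

If both dyes enter and the antagonist blocks them, TO-PRO-3 timing gives me a starting point. If TO-PRO-3 enters only the control, even with longer or stronger stimulation, I'll advise holding the order. If it enters neither, I'll fix the assay. Charge matters too, so the probe will still need its own pilot.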